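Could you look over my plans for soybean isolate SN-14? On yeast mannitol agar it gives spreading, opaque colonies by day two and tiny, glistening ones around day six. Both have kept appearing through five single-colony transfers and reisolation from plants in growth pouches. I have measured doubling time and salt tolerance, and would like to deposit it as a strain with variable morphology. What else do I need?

First, suspend one colony in buffer with sodium deoxycholate and vortex it flat out for five minutes. SN-14 could be two tightly associated bacteria, which can share both a colony and a nodule, so your transfers have not demonstrated purity. The dose is unsettled, as is the benefit over vortexing alone. Try several low concentrations and none, and work from a tube in which both types remain alive.

Spread dilutions, allow at least seven days, and pick several colonies of each kind. Look for lines that keep one appearance and give the same BOX-PCR pattern in three independent cultures.

Next, put each line on soybean separately, alongside uninoculated plants. A pure nodulator should return only itself. Save non-nodulators as possible companions. Identify everything by 16S and housekeeping genes, and check any surprising nodulator for nodC and nifH.

Stable, genetically different lines need separate deposits, even within one species, and fresh measurements of doubling time and salt tolerance. Reserve "variable morphology" for genetically matched types, particularly if both recur after dispersal.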